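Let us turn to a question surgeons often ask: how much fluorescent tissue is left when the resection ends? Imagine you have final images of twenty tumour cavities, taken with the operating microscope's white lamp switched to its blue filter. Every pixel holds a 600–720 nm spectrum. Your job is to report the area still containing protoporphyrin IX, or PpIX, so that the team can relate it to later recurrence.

That filtered lamp should catch your attention. Leaked light reflects off the cavity and can overwhelm the falling autofluorescence, so the background may climb. Force it downward and you will probably lose faint margins, shrinking your area. Instead, fit nonnegative PpIX and photoproduct spectra plus a straight line whose slope can be positive or negative. Count a pixel when its PpIX amplitude exceeds its own 99.99% confidence half-width. Nobody should assume the size of the loss, so add known signals to your blanks and see how much each fit recovers.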